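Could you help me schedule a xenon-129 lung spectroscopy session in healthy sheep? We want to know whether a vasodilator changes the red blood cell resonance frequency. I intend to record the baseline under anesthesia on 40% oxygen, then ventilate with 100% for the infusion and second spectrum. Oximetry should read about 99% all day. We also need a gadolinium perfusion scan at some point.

Give the same oxygen mixture before and during the infusion, or you could credit the drug with an oxygen effect. In healthy ventilated pigs, moving from 40% to 100% lowers the red cell shift by about 2 ppm even though the arteries are already saturated. Human blood moves upward with saturation. Neither response can be assumed for sheep, so test yours without the drug.

1. Ventilate on 40% for 20 minutes, measure arterial oxygen pressure (PaO₂), and acquire a spectrum.
2. Repeat after 20 minutes on 100%, at identical lung inflation.
3. Return to 40%, and scan once PaO₂ has regained its starting value.
4. Compare the gas-referenced shifts and the red cell to membrane gap, which cancels reference drift.

If the gap moves and comes back, build a sheep calibration against PaO₂, with intermediate levels in random order. If it fails to come back, examine elapsed time and lung changes. If it never moves, inspect regional maps and set the pig figure aside.

A contribution from residual gadolinium hasn't been excluded, so schedule perfusion last, and run both drug comparison scans on one mixture.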